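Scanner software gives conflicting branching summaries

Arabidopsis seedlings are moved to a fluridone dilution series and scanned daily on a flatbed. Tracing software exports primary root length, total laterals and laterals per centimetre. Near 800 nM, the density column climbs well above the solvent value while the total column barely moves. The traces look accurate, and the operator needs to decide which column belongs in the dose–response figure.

Cause: Both columns pool tissue responding in opposite directions. Fluridone adds laterals to root formed before the move, probably through a short auxin surge, and suppresses them on later growth. Totals can therefore stay flat, while density also reflects slowed elongation.

Fix: Re-export the traces with each lateral's position.

1. Take each primary root's length in the transfer-day scan as its cut-off.
2. Label laterals as old-zone if their distance from the root–shoot junction is below the cut-off, and as new-zone otherwise.
3. Plot two dose–response curves of raw counts from day three or four, each against its own solvent zone. Report zone lengths alongside.
4. Repeat for the other days to confirm the timing on your plates.
5. If overall density is required, divide emerged laterals by the distance from the junction to the youngest emerged one.

Do not crop away the old zone to remove the length effect. A higher count there is a real gain in branches, and cropping would erase it.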